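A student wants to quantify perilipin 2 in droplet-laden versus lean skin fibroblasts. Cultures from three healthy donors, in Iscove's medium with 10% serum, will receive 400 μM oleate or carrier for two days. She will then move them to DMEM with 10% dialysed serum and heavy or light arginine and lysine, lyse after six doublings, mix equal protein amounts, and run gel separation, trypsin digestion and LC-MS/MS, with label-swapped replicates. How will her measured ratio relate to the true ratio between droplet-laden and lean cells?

Let's draw the timeline: two days of oleate, then six doublings without it, then lysis. We measure the cells as they are at the end, probably a week or two after loading.

We might suspect dialysed serum of stripping the droplets, but dialysis largely retains lipoproteins and albumin-bound fatty acids, and both arms receive it. The real trouble is withdrawing the oleate. These are healthy cells with no storage defect, so they will consume their stored triglyceride, while six doublings alone dilute it 64-fold. Perilipin 2 is stabilised by droplets and degraded as they disappear. Even ignoring degradation, a tenfold starting ratio would shrink to roughly 1 + 9/64, or 1.14. Swapping labels will simply reproduce that loss.

So we expect a measured ratio near one, badly underestimating the true difference, because she will be comparing two lean cultures. We should reverse the order: label for six doublings first, then give oleate or matched carrier for the final two days in the same labelling media. She should confirm droplets with a neutral lipid stain and lyse straight away, keeping the label swap.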